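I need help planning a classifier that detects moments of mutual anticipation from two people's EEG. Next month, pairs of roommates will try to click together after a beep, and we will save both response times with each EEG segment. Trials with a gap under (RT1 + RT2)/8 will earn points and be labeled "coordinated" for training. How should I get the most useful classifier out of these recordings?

Fix the labels first. Roommates who both click as fast as possible can score without anticipating anything, so your classifier might learn hurrying.

Build a smooth speed penalty into the live game. Using seconds, take A = (exp(RT) − 1)/2.5 when RT < 1.6, and A = RT otherwise. Reward trials satisfying |RT1 − RT2| < (A1 + A2)/8. Explain that hurrying makes scoring harder, leaving the mathematics and breakpoint unstated.

Some racing wins will survive, and labs report mixed success. Before training anything, test whether deliberate coordination outscores racing in your setup.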